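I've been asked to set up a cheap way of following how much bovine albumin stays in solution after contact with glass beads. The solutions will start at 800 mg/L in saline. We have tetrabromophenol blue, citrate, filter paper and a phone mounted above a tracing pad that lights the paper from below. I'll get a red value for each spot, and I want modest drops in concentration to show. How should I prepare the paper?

My first impulse is to copy the usual pH 3 recipe, but that would waste much of the available signal. With bovine albumin in saline on backlit paper, this dye gives a red-channel calibration two to three times steeper at pH 4. That may just be because it sits nearer its colour transition, though the reason isn't settled. The straight-line fit gets slightly worse, which I'll accept since I'm looking for small drops.

Next is buffer strength. I shouldn't add citrate just to feel safe, because going from 10 to 500 mM costs about half the slope. The weak end has its own price, a shorter linear range, and I need to reach 800 mg/L. A working recipe is 250 mM citrate with 5–10 mM dye, so I'll use that.

At the bench, I'll first adjust the citrate to pH 4, deposit it on the paper and let it dry. I'll deposit 5 mM dye separately and dry the paper again. Then I'll make saline standards at 0, 200, 400, 600, 800 and 1000 mg/L and spot equal volumes of standards and samples in triplicate. Everything gets photographed after the same wait, with exposure and white balance locked. I'll average the red channel inside each spot, fit a line to the standards, and convert each sample by subtracting the intercept and dividing by the slope. The loss to the beads is the concentration in a bead-free control minus the concentration left over the beads.

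The liquid matters too. Buffered samples can read falsely high on this paper, as artificial urine does, and moving to one would mean tuning pH and citrate strength again with spiked samples. Nothing about the bead experiment needs a buffer. I'll keep it in plain saline and make the first sheets with 250 mM citrate at pH 4.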